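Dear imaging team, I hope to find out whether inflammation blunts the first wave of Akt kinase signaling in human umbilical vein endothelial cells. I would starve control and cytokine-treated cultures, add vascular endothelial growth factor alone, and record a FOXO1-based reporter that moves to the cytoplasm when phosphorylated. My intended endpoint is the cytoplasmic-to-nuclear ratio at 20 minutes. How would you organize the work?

Begin by finding out whether that endpoint belongs to Akt. In starved MCF10A mammary cells given epidermal growth factor plus insulin, a FOXO1-based reporter takes about an hour to become Akt-specific. Should endothelial cells share that behavior, you could mistake a reporter difference for an Akt difference.

Pretreat starved cultures for 30 minutes with vehicle, your working dose of the Akt inhibitor MK2206, or several times that dose. Stimulate and image every 5–15 minutes for 2–3 hours. Include wells receiving medium alone, and correct your handling and repeat if their ratio rises.

If the working dose abolishes the early rise, confirm with a second inhibitor, ipatasertib. If only the higher dose does, suspect underdosing and confirm likewise.

If a rise survives both doses or ipatasertib, verify the blockade by measuring phosphorylation of the Akt substrate PRAS40. For your early question, the first alternative to try would be a phosphorylated Akt immunoblot.

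Keep the 20-minute endpoint if both drugs eliminate the rise. Otherwise, score the reporter only after the rise subsides in inhibited cells.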